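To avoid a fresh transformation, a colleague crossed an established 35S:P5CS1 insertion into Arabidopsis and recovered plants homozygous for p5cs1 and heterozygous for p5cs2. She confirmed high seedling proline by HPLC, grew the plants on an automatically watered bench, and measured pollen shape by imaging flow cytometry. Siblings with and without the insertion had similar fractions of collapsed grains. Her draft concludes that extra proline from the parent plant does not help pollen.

She should repeat the experiment with 100 mM NaCl (5.84 g per liter), applied twice a week from the beginning of flowering through the final collection. Seedling HPLC cannot show that the flowers had extra proline. Whether introduced by crossing or transformation, 35S-driven P5CS can apparently be silenced as plants flower, so both sets of siblings may have been equally deficient. Mild salt can return floral proline to roughly the unstressed wild-type level, while hunting for a stable insertion may yield nothing.

Both sibling classes and wild type need salted and plain-water trays. The decisive comparison is between salted siblings, since salt has its own effects on proline metabolism.

She should run at least three inflorescence samples per group on the HPLC. Support for the treatment comes from a single group, so she must see salted carriers clearly above salted noncarriers, and near unstressed wild type, before trusting a negative result.

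Only flowers formed under treatment should supply the cytometer, and abnormal wild-type pollen would call for less salt. Crosses onto wild-type pistils should then test fertility, which shape cannot establish.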